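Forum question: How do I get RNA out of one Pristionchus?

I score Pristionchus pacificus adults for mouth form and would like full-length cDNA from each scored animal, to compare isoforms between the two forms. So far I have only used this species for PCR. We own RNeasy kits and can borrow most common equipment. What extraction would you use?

Best answer: Most people would reach for their PCR lysis mix, warm the worm with detergent and proteinase K, and clean up on a column. That can give a normal amount of badly fragmented RNA, even if you shear the lysate afterward. Go directly to a bead mill, which should cost you little or no yield.

Try one rinsed animal in 350 µL RLT plus 1% beta-mercaptoethanol, with an RNase-free 5 mm steel bead. Immediately run a TissueLyser for two 2-minute rounds at 20–30 Hz, unheated, reversing the rack between them. Spin for 3 minutes at maximum speed, combine the supernatant with equal parts 70% ethanol, and finish on RNeasy with the smallest allowed elution.

This advice rests on limited C. elegans work, so test those settings on three batches of about 30 Pristionchus. One animal is too small for reliable routine checks. Measure fluorometric yield and look for an electrophoretic RNA Quality Number of at least 8. Later, include a control pool and screen individual libraries for short cDNA and 3′ bias.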